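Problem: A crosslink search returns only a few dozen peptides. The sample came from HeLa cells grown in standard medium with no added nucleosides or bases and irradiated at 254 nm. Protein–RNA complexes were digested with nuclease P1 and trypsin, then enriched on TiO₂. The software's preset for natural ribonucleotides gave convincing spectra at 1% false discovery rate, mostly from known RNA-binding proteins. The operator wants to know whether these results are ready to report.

A short list can signal a missing adduct when 4-thiouridine RNA is crosslinked by UVA and processed with P1 and TiO₂. There, a nucleotide bearing two phosphates (4-thio-UMP − H₂S + HPO₃, +385.9916 Da) can be the leading product, and searches allowing one phosphate per nucleotide overlook it.

These cells, however, were unlabelled and irradiated at 254 nm, so 4-thiouridine chemistry does not apply. Keep the natural-ribonucleotide preset, check site assignments against fragment ions as usual, and report the peptides. Modest numbers are normal because this crosslinking is inefficient.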